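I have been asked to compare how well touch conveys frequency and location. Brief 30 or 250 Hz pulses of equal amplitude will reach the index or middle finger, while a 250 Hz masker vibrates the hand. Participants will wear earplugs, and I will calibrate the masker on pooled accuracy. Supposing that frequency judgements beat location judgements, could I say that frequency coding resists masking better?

I have two ways of sorting four items, and one may line up with a property that I never meant to test. Anything extra that feeds a score can create a difference by itself. Replicate evolving populations, for example, look less alike when they carry more short-lived private mutations, simply because those enlarge the denominator of the similarity index.

My extra ingredient would be whether a pulse is felt at all. Equal amplitude doesn't mean equal sensation, and this masker may preferentially bury the pulses at its own frequency. If so, answering "fast" whenever no pulse is noticed improves the frequency score. It does nothing for location, since both fingers get both frequencies. I could credit frequency coding with what was really inference from absence. I don't know that this happens in touch, so I need to measure.

Sharing pulses and masker won't make these judgements comparable. I'll first run present/absent trials, half with the masker alone, and calculate d′ for every participant and each of the four pulses, away from floor and ceiling. I'll adjust amplitudes separately until detection is similar, retest, and keep those amplitudes for both tasks.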